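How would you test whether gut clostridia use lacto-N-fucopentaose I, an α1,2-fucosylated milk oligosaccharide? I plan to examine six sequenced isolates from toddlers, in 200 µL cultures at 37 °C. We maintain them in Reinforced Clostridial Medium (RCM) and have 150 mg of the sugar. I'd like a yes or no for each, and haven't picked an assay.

Best answer: You're inferring a general capability from performance in culture, so the rest of the recipe is part of the test. Cells may ignore a nutrient in one mixture and consume it in another. If you default to growth in your maintenance broth, some "no" answers could be false, even with excellent glucose controls.

The base is known to obscure use of the smaller 2′-fucosyllactose: *C. perfringens* can appear negative in RCM but ferment it in yeast-Casitone. Why is unknown, and your sugar may behave differently, so check.

Run glucose-free versions of both for 48 hours, each with no-sugar, glucose and uninoculated controls. Compare spent and uninoculated broth by thin-layer chromatography. Say yes if the sugar declines and growth or acid rises in either. Before spending more sugar on a negative with a GH95 fucosidase gene, look for both a signal peptide and a suitable oligosaccharide transporter. Save further media for isolates with one or the other.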